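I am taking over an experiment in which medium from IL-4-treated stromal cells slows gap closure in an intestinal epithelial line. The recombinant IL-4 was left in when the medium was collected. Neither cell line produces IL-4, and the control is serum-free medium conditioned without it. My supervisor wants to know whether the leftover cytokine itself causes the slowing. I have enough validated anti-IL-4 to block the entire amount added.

Could complete blockade mislead me? It can when control cells depend on a modest amount of the same factor, so that stripping it away also impairs movement. But all the IL-4 here came from our pipette, and the controls migrate without any. There is no baseline to preserve.

I will use one saturating dose in the collected media, with matched isotype wells for both. If closure returns to the control level, leftover IL-4 explains the slowing. If it stays low, I will investigate what the stromal cells released.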